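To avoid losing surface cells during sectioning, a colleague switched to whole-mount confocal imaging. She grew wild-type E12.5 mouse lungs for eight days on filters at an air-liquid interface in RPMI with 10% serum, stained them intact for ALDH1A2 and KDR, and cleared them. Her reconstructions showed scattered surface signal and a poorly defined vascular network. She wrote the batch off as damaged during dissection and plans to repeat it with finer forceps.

These images do not justify discarding the batch. Imaging an intact lung avoids cutting artifacts, but it still depends on what the cells express. In lungs cultured this long, ALDH1A2, WT1 and KDR can be unfaithful even in normal specimens. A continuous mesothelial shell should not be assumed on either the air side or the filter side.

She should take uncultured E14.5 lungs and several independent day-eight controls through identical staining, clearing and imaging. Correct patterns in only the uncultured tissue would point toward culture as the explanation.

She should also try EMCN, since endothelium can persist where KDR fails. ACTA2 or TAGLN for smooth muscle and POSTN for fibroblast matrix generally resemble their in vivo patterns and offer a better basis for judging the batch. Any acceptance rule must pass blinded controls.

Unless a mesothelial marker validates, she should report that layer as not assessable and calculate no covered area. The evidence for these failures is thin and descriptive, and it leaves open whether mesothelial cells disappear or change identity.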